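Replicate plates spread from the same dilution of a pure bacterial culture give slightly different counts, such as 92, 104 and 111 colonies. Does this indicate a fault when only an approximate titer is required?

No, that is normal sampling variation. Colony counts follow roughly a Poisson distribution, so the expected standard deviation is about the square root of the mean. Your plates average 102, which predicts a standard deviation of about 10, and that is just what you have. Even with perfect technique, most plates would fall between about 80 and 120.

To get your titer:

1. Average all three counts, which are comfortably within the usual range of 30 to 300.
2. Divide by the volume plated in mL and multiply by the dilution factor. For example, 0.1 mL of a millionfold dilution gives 1.0 × 10⁹ CFU/mL.
3. Report no more than two significant figures, since counting alone leaves a 95% uncertainty of about 11%.

Plates from one dilution tube don't reveal errors in making the dilutions, so use independent series if you ever need a more precise value. For an approximate titer, there is no need to repeat anything.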